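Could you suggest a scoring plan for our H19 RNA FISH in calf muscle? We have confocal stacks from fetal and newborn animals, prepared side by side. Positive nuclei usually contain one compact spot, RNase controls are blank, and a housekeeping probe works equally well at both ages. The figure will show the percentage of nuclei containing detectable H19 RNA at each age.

These spots arise wherever enough transcript collects to be seen, whether at the gene or elsewhere in the nucleus. That distinction calls for DNA FISH when a spot is used to locate an allele. Your figure asks only whether a nucleus contains the RNA, so ordinary counting is appropriate.

Set one detection threshold using the RNase controls, and score complete nuclei blind to age. Divide the number with at least one spot by the total for each animal, then compare ages with animals as the replicates.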